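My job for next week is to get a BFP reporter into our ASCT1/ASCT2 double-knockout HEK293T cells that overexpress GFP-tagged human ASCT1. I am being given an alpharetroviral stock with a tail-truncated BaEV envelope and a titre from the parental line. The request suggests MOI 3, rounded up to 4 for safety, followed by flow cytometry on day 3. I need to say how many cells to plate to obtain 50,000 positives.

These cells have no ASCT2, yet ASCT2 is mainly what that titre measures. Entry through their human ASCT1 is hundreds of times weaker. I should expect around one positive per thousand at MOI 3, and MOI 4 won't rescue that.

If BaEV entry is essential, I'll first measure the target's positive fraction, subtracting identically treated double-knockout background, and divide 50,000 by it. Spinoculation gives a several-fold gain but leaves most of the gap. This request only calls for reporter delivery, so I'll ask for VSV-G, which works without ASCT2.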